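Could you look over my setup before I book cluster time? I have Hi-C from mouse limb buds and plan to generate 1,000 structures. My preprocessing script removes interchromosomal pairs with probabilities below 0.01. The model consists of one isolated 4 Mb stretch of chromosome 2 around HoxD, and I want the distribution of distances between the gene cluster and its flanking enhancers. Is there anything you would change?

You can keep that filter. It causes trouble in whole-nucleus models, where many rare contacts between chromosomes jointly set radial positions, and 1,000 genomes at 200 kb need an interchromosomal cutoff near 0.002. Your model contains a single stretch of one chromosome, so no interchromosomal pair could become a restraint at any cutoff. Fit the contacts within the region as usual, confirm that independent runs give similar distance distributions, and compare a few distances with FISH if you can. Go ahead and book the time.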